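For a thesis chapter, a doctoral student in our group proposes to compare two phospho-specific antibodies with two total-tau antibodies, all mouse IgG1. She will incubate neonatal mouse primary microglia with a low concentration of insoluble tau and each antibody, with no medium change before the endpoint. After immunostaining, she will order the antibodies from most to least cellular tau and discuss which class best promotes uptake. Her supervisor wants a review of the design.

The cultures suit the comparison, but the proposed order is liable to be backwards. Microglia take in and break down tau throughout the incubation, so the final stain shows only the balance. Under these conditions, several anti-tau mouse IgG1 antibodies reduce staining to between about one-third and two-thirds of control. Denying an antibody access to Fcγ receptors can raise it to approximately twice control, although this rise and the receptor dependence are established for just one antibody. Her scheme could award first place to an antibody that engages the receptors poorly. I suggest the following revision.

She should add a matched isotype control to every cell preparation. Suitable conditions are about 6 ng/ml tau in serum-free medium, preincubated with each antibody at 10 µg/ml for 30–45 minutes at 37°C. Following exposure, she should wash, fix and permeabilise the cells, then stain with a non-mouse antibody whose epitope lies far from those of all four candidates. The measurement is stained spot area per viable cell.

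Before drawing up any order, she should compare each complex with and without receptor blockade at her planned endpoint. Anti-CD16/CD32 at about 3 µg/ml does the job when applied 1.5 hours in advance and supplied again with the complexes. If the blocked cells are brighter, a most-to-least ranking misrepresents receptor-dependent activity.

A workable score is then 100 × (1 − candidate area ÷ isotype area), calculated separately within each preparation. Higher scores rank higher. This change matters most, because it could reverse which class the chapter favours.

Her wording needs to match the measurement. An antibody that stopped tau entering would also earn a high score, so the result should not be described as uptake or degradation. She should title the axis "Net lowering of cellular tau staining" and compare the phospho-specific and total-tau antibodies on that basis.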